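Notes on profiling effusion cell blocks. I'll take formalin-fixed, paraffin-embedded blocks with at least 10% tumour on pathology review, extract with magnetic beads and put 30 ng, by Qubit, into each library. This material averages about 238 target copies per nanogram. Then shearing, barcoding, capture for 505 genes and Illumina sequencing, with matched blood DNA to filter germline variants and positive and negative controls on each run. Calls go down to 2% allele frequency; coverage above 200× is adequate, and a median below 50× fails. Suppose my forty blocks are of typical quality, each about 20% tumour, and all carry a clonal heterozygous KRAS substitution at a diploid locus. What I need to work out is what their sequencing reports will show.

Starting in the block, 20% tumour with one mutant allele in two gives an expected allele fraction of 10%. Fixation and bead extraction lose DNA, but should lose mutant and normal alleles about equally.

The main question is whether 30 ng leaves enough usable molecules. At 238 copies per nanogram, you start with about 7,100 copies of the locus, roughly 710 of them mutant. Shearing, ligation, clean-up and capture will discard most, and PCR cannot replace them. Even so, a rough recovery of 10–30% leaves 700–2,100 independent molecules, including 70–210 mutant ones. Recovery would have to drop below about 3% to miss 200×, and below 0.7% to miss 50×, which is unlikely for typical blocks with adequate sequencing.

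At calling, inflammatory and mesothelial cells could dilute the tumour more than the pathologist estimated, but the true tumour content would have to be near 4% to reach your cutoff. Even at 200× you expect about twenty mutant reads, and matched blood should not remove a somatic tumour variant.

Expect all or nearly all forty reports to pass with coverage above 200× and to call the KRAS substitution at around 10% allele frequency, with several percentage points of scatter from sampling and tumour content.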